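Someone imaging calcium through a mouse's cleared skull would naturally assume that a quick brightening means neurons firing. I've been reading that running can brighten even calcium-insensitive GFP, possibly because constricting vessels leave less blood to absorb light. Correcting against a violet reference wavelength may leave the artefact in place.

What I take from this is that an experimental condition can affect the light by a route that bypasses the biology, and a respectable reference may fail to cancel it. Now for the protocol on my desk.

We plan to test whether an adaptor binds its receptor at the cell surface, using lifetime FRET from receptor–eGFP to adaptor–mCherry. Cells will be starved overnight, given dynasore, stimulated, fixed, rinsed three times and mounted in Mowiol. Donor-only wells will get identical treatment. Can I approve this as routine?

Our treatment might also reach the detector directly. Dynasore corresponds to running, lifetime to brightness, and the treated donor wells to the reassuring violet reference. The physics differs, because blood absorbs whereas dynasore emits. Its broad fluorescence can remain after fixation and washing, filling the mountant and lowering apparent eGFP lifetime from around 2.0 to 0.7 ns. That looks like tight binding. Dividing by an equally contaminated reference could instead hide real binding, and the contamination will vary with expression anyway.

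I won't approve it until we've tested for dynasore's own light, particularly as little is known about other doses and washes. We'll process cell-free wells, untransfected cells and donor-only cells with drug or vehicle, then examine raw green and red images. If there's haze between cells or the donor-only lifetime shortens appreciably, we'll try dominant-negative dynamin. In the full experiment, I'll want lower acceptor anisotropy to back up any shorter lifetime.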